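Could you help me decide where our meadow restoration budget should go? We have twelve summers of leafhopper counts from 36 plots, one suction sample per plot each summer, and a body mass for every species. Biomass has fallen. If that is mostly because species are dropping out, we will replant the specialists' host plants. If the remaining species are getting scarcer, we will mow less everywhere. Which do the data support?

Before allocating money, randomly divide each sample's individuals into halves A and B. Partition the biomass difference between them into lost, gained and shared species. That is your zero-year point, showing the turnover that chance alone produces. Then compare years, A with A and B with B, and base your choice on how each component departs from that point as the interval lengthens. Raw losses include species merely missed, while a baseline shuffled across years absorbs real decline. Evidence that halves mimic field replicates is limited, so double-sample a few plots to check.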